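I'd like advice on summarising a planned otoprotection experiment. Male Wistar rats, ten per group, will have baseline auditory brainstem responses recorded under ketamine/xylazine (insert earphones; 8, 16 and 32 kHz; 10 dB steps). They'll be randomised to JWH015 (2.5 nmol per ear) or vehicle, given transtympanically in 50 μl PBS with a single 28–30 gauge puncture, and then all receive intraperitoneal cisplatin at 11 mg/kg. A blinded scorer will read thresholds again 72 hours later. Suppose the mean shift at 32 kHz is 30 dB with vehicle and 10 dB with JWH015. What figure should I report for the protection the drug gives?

The drug's effect is the difference in threshold shift between the randomised groups, which here is 30 minus 10 dB.

The puncture and any fluid remaining in the middle ear at 72 hours could add some conductive loss, so either shift may include more than cisplatin damage. To distort the comparison, though, that loss would have to differ between groups. Both receive the same puncture and the same 50 μl of PBS, and are tested after the same interval. Conductive loss adds approximately in decibels, so it drops out on subtraction. If it contributed 5 dB, for example, the cochlear shifts would be 25 and 5 dB, leaving the same gap. This also makes decibels a better summary than a percentage.

Use the rat as the unit of analysis, averaging ears if both are treated, and present 8 and 16 kHz separately.

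**Report 20 dB of protection at 32 kHz at 72 hours** (a 10 dB shift with JWH015 versus 30 dB with vehicle), with the 95% confidence interval for that difference.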